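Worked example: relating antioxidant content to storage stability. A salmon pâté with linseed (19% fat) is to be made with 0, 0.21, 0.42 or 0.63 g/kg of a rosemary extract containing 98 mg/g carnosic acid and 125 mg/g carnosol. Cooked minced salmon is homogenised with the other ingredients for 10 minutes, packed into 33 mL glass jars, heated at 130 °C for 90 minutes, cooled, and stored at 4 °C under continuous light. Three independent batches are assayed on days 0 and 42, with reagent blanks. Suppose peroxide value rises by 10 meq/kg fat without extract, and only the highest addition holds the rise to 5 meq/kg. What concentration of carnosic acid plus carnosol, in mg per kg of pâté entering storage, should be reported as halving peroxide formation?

The important detail is the 90 minutes at 130 °C between adding the extract and starting storage. The extract contains 98 + 125 = 223 mg/g of the two diterpenes, so the highest addition supplies 0.63 × 223, or about 140 mg per kg of pâté. That is the amount entering the mixer.

Both compounds are sensitive to heat and oxidation. Homogenisation introduces air, and this heating is far harsher than pasteurisation, with the small jars spending most of it near full temperature. Carnosic acid oxidises to carnosol, which itself breaks down further. A substantial loss is therefore likely, and its size cannot be calculated from the recipe. Some breakdown products remain antioxidant, so the observed protection does not show that the original compounds survived.

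The concentration entering storage cannot be reported from these data, and 140 mg/kg is only an upper limit. Measure both diterpenes by HPLC in the cooled day-0 pâté, with recovery checks. Until then, report that adding 140 mg/kg before processing halved the 42-day peroxide rise.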